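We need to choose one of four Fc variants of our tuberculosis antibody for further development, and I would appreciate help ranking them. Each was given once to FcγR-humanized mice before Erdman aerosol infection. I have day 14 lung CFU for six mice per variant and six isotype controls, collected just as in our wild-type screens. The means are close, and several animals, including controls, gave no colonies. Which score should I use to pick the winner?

Each count reflects both what the mouse would have carried anyway and what the antibody changed. In this line, untreated lung burdens can be below wild-type at two weeks and catch up by four. With some controls already undetectable, strong and weak variants may look alike under any score.

First, fit the existing log10 counts with a Tobit model, treating empty plates as left-censored. Do not eliminate a variant on these data.

Second, rerun the comparison to about day 21, injecting 50 μg intraperitoneally on days −1 and 10. You should finish ahead of the anti-human response at four to five weeks, but compare final titers with baseline. The evidence for that date is narrow, so if possible check untreated mice of both strains at two, three and four weeks beforehand.

Third, allow roughly 16 × (SD/difference)² mice per group for 80% power, using the humanized SD and the smallest gap between variants that matters, both in log10 CFU.

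Once controls sit well above detection, rank variants by lung log10 reduction, with confidence intervals.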